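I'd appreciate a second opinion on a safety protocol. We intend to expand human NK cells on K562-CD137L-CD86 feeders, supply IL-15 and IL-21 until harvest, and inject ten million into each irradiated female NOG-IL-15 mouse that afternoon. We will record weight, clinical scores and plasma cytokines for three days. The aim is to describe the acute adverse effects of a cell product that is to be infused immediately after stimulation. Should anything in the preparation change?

Keep the preparation as it is. Cells injected directly from this kind of culture cause a passing, donor-dependent weight loss in these mice at 24–48 hours. When that is merely a nuisance in an engraftment or tumour experiment, the remedy is a wash and two to four final days without cytokines, verified locally because laboratories' results differ.

Your product, however, is meant to be infused immediately after stimulation, and its early adverse effects are what you are measuring. Resting would change the activation state, and you would end up describing the safety of a different product. That holds whatever the mechanism of the weight loss turns out to be.

Take baseline weights, include an irradiated group given vehicle, and report each donor separately. Agree humane endpoints beforehand and observe the animals especially closely over the first two days, since the loss can be drastic. If human interferon-gamma appears in plasma, report it without calling it the cause, which remains unproven.

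Continue both cytokines until harvest and inject that afternoon.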